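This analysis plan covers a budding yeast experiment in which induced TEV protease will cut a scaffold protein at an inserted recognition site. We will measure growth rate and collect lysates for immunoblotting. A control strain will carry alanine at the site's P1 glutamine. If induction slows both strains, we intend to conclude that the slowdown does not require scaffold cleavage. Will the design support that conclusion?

It will only if the control demonstrably resists cutting. TEV protease is a potyvirus NIa enzyme, and related enzymes still cleave P1-alanine Arabidopsis EML2 in leaves, making this a risk to check in yeast.

We will blot both scaffolds, tagged at either end, after inducing active or inactive protease. Efficient cutting of the original with no mutant fragments will validate the strain. Similar-sized fragments from both scaffolds, dependent on active enzyme, will invalidate it. We will then try a combined P2 and P1 alanine substitution and repeat the blots before analyzing growth.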